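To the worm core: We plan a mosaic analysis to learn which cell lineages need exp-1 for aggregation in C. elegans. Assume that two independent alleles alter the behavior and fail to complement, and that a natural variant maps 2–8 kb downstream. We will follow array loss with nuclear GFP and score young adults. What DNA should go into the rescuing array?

Reply: A background mutation would be the usual concern, but your two noncomplementing alleles answer that.

We are more interested in the variant, because it places some of the gene's control outside the gene. Mapping finds only what differs between strains, so equally necessary sequences that they share can lie much farther out. If we drew your construct's boundaries around that downstream interval, even animals with the array in every cell would remain mutant for aggregation, and losing it from a lineage would tell you nothing.

Rescue takes much more than the mapped DNA here. Overlapping fosmids covering about 70 kb restore the behavior where single ones don't, probably by supplying distant enhancers or preventing silencing. We propose two that together reach 26 kb upstream and 40 kb downstream, at about 10 ng/µL each with your marker. We will also make single-fosmid and marker-only arrays, with three lines apiece. Confirm rescue, trim each end to find what is needed, and take a line that still rescues into the mosaic analysis.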